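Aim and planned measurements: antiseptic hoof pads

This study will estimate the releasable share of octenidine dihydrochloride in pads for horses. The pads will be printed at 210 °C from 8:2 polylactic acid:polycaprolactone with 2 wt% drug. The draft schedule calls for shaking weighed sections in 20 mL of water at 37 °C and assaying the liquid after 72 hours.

A water-only figure could wrongly condemn these pads. Octenidine printed at 210–220 °C in 9:1 polylactic acid:polyethylene oxide barely enters water, but is almost fully released within three days by 2 wt% Tween 20, a surfactant. Whether our blend shares that gap is unsettled, so matched sections will go into water, Tween solution and simulated wound fluid. For each, we will report concentration × volume / drug load. If water and Tween both release well, water stays. If neither does, we will extract the sections to look for retained drug. If only Tween does, it will supply our estimate.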